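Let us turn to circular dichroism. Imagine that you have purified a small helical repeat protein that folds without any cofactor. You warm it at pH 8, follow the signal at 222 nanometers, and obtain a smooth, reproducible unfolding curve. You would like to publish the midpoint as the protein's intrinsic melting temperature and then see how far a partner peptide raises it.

That curve describes whatever is in the cuvette, including any zinc the surface collected during purification. Metal that binds the folded state raises the midpoint, whichever instrument is watching. So save half your protein, and give the other half, your buffer and your peptide each an hour with pH-equilibrated Chelex, about 50 milligrams per milliliter. Remove the beads, match pH and concentration, and melt both sets in triplicate. A clear drop that metal add-back reverses points to metal. You cannot know beforehand whether you will see one. Publish the baseline and peptide shift from the treated set.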